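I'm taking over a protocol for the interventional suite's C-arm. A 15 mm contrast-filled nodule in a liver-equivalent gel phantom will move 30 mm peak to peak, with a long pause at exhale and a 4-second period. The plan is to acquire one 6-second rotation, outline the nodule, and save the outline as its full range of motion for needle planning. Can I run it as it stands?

The plan expects a single quick rotation to reveal places that the object visits only in passing. Those places appear in a small share of the views, so they tend to reconstruct as weak, misshapen traces, while the resting place looks solid.

My nodule rests at exhale. I therefore suspect that the outline will omit much of the inhale path, and that we would plan needles around a target that seems nearly still.

On 6-second radiotherapy cone-beam CT, a 2 cm lung phantom target with exhale-weighted motion loses its envelope abruptly. It matches the 4DCT maximum intensity projection up to 10 mm amplitude from centre, but from 15 mm only about 1.2 times the static volume remains. The switch may come when travel exceeds diameter, and my travel is twice the diameter. Still, that evidence is narrow, and I can't carry its numbers over to another scanner, size and background.

Before approving this, I'll scan the nodule at rest and at amplitudes of 5, 7.5, 10 and 15 mm. I'll compare each outline with the swept volume, πd³/6 + πd²A/2 for diameter d and amplitude A, which reaches about 7 cc. If the outlines fall back towards the static 1.8 cc, I'll take the envelope from 4DCT instead.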